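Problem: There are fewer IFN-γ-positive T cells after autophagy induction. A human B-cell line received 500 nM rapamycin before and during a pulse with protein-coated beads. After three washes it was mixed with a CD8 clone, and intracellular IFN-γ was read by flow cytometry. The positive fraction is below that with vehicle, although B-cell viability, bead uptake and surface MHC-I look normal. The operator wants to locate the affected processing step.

No tube contains minimal peptide, which bypasses processing. Rapamycin-treated B-cell lines can stimulate less even with peptide, despite washing and normal checks, so expect a decrease again. Repeat with beads and peptide titrated to similar, subsaturating responses. For each antigen, divide the positive fraction with drug by that with vehicle to get R. Test D = ln(R for beads) − ln(R for peptide) across experiments. Equal falls suggest general suppression. Pursue processing only if D differs from zero and uptake cannot explain it. Evidence for this suppression is limited, so let your peptide tubes check it.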